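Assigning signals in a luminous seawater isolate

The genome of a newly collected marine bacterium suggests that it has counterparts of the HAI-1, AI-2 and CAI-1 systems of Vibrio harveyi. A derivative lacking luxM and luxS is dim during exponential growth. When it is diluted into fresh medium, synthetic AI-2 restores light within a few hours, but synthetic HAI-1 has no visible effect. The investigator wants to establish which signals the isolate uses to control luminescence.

A signal can be fully functional and still produce almost no light alone. In V. harveyi, receptors without ligand continue to phosphorylate a common relay, and ligand only partly inhibits each receptor. Early after dilution, a luxM luxS mutant may therefore give about a thousand times less light with HAI-1 than with AI-2. Testing signals singly can miss a real input, so proceed as follows.

1. Inventory the remaining synthases. Here the CAI-1 synthase is intact, and its product may accumulate as growth slows. Assay fluids from several growth stages with signal-specific reporters.

2. Predict from the complete blend at the time of measurement. Early cells given HAI-1 correspond to a V. harveyi luxS cqsA mutant, which is dark. Late cells given the same addition may be responding to HAI-1 and CAI-1 together.

3. Use luminescence to predict luminescence. Exoprotease production and kinase inhibition can rank the same signals much more closely.

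4. Combine the signals in a grid, each at zero and at doses from 0.1 to 25 µM. As a guide, V. harveyi saturates above about 5 µM AI-2, and 0.1 µM HAI-1 can double its response to 0.1–0.25 µM AI-2.

5. Compute R as blank-corrected light per unit optical density. A mixture that reproducibly exceeds R(HAI-1) + R(AI-2) − R(vehicle) is more than additive, which supports HAI-1 sensing.

6. If no boost appears, verify the reagent on V. harveyi given low AI-2. Use D-HAI-1, since that species barely responds to the L-isomer.

7. Take early and late readings, and compare a triple synthase mutant in the presence and absence of CAI-1.

Even in V. harveyi, laboratories disagree about these magnitudes, and the contribution of CAI-1 remains a hypothesis. Measure the isolate's own ratio, and determine it afresh for overnight cultures, spent-medium additions or receptor mutants.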